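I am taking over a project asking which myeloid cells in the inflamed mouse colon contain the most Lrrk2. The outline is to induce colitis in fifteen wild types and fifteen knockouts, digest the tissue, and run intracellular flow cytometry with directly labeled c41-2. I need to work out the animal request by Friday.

Thirty mice is too much to stake on this stain. In wild-type spleen, Lrrk2 is too scarce for it to resolve. Inflamed colon could conceivably clear the threshold, so I will titrate on two or three colitic mice per genotype, with WT-Lrrk2 BAC spleen as the positive control.

If wild types separate from knockouts, I keep them. If only the control stains, I can try immunoblots for native levels, or test BAC colon, subtracting each population's knockout median and reporting overexpression. Friday's request will cover just the pilot.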